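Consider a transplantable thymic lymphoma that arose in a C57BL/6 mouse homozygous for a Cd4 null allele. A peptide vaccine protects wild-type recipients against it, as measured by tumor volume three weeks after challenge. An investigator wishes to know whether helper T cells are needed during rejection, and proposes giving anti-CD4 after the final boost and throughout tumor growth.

Depletion can mislead when the tumor shares the targeted marker, as thymic lymphomas often do. The antibody may then suppress the tumor and disguise a loss of immunity. This lymphoma has no functional Cd4 gene, so the standard experiment is suitable.

Assign vaccinated and control animals to anti-CD4 or isotype, and verify depletion. Within each antibody condition, express protection as the control group's mean log volume minus the vaccinated group's. The fall in protection under anti-CD4 estimates the contribution of host CD4 cells.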